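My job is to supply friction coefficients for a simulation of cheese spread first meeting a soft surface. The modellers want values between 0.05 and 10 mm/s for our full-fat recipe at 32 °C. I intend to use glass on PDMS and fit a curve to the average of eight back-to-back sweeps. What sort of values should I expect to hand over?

Seven of those eight sweeps would be made on used material. A probe that modifies its sample ends up reporting on its own effects, and more repeats give those effects more weight.

For this spread, the modification is probably a fat film formed as sliding ruptures the emulsion. I'd expect a low-speed peak that is too low, by an unknown amount, so the simulation would make initial contact too easy.

I'll fit the mean of first sweeps from fresh aliquots, all rested equally and none run in. Before fitting, I'll look for local dips, particularly around 0.3–0.5 mm/s, and warn the modellers that values beyond one may already describe altered spread. Three ascending sweeps per aliquot will do. The second and third will be averaged separately and supplied only to show how stable the spread is under shear.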